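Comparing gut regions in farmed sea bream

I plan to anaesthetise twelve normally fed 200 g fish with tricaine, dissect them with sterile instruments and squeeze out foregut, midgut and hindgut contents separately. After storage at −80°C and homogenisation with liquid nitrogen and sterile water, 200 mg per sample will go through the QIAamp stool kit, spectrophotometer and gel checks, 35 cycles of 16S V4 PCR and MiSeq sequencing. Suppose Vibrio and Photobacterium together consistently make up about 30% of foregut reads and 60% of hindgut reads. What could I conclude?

Both percentages are shares of a total, so the comparison depends on what else contributes reads in each region. Reagent and water DNA is one candidate. Identical processing would not cancel it, because a fixed amount takes a larger share of a sample with fewer bacteria, and 35 cycles can amplify traces. However, diluting a true 60% to 30% would require contaminants to supply half the foregut reads even with a clean hindgut. These samples are 200 mg of contents from fed fish, whose template should greatly exceed reagent background. Vibrio and Photobacterium are also characteristic marine fish gut organisms and are not typical kit contaminants. Contamination is therefore an unlikely explanation.

Feed is a more substantial difference between regions. Foregut contents are less digested and can carry more DNA from feed bacteria, chloroplasts and plant mitochondria. Its loss during transit would raise the share of gut bacteria without any growth. Organelle sequences would likewise have to make up at least half the foregut reads to explain the whole difference, and they can be identified and removed in routine filtering. Feed bacterial DNA is a real component of the contents, so it affects the explanation for the gradient. Extraction efficiency and 16S copy number also shift the exact percentages, but similar biases in both regions should preserve the direction.

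With organelle reads excluded, the supported conclusion is that Vibrio and Photobacterium together are consistently more prominent in hindgut contents than in foregut contents, with about twice the share of bacterial 16S reads in these fish. This is most likely a real regional difference in luminal composition. It does not establish twice as many cells, active growth or residence on the gut wall. Absolute abundance would require a measure such as 16S qPCR, and attachment would require mucosal samples.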